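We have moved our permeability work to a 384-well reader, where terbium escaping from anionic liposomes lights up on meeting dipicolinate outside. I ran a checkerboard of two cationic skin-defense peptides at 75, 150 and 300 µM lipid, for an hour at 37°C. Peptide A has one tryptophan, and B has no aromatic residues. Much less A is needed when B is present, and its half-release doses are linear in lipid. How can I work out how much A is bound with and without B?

A quick calculation from the plate could mistake more effective permeabilization for more binding. Terbium release, like any leakage signal, reports events downstream of binding. Lines through equally active doses therefore give apparent partition coefficients, which can lie severalfold above those from tryptophan emission. That expectation rests on little evidence, and you cannot assume that the gap cancels between your two conditions. Determine free A in each.

1. Set up cuvette samples without terbium or dipicolinate, covering the concentrations of A, B and lipid in your wells. Include A without B, and retain the plate's buffer, temperature and timing.
2. Stir, excite at 280 nm and scan the whole emission band. Subtract blanks containing the corresponding liposomes and B. Only A contributes tryptophan fluorescence.
3. Scan a known concentration of A in buffer and describe it with a log-normal curve, usually centered near 355 nm. Verify that B alone leaves this spectrum unchanged.
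4. Resolve each liposome spectrum into two log-normal curves. Hold the free curve's position and width at the buffer values while fitting its height. Fit all three parameters of the bound curve.
5. Divide the free curve's height by the reference height and multiply by the reference concentration to obtain free A, F. With total A called P and lipid called L, bound A per lipid is x = (P − F)/L. Its partition coefficient is K = xW/F, where W is 55.3 M water.
6. Look for a bound peak at shorter wavelength, around 330–335 nm for buried tryptophan, and reject x outside zero to P/L. Run dynamic light scattering, since peptide mixtures sometimes aggregate or fuse vesicles.
7. Compare x with and without B at equal P and L, interpolating locally. A partner can shift K severalfold, and K need not change steadily with peptide or lipid, so one coefficient should not be imposed on the plate.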